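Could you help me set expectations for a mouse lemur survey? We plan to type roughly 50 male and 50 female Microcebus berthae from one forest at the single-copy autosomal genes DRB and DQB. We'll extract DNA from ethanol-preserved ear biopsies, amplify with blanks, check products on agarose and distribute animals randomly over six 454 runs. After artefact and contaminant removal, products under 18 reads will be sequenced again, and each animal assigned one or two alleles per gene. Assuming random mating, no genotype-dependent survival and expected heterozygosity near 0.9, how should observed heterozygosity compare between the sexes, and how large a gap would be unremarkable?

I start from inheritance: sons and daughters draw their autosomal alleles from the same parents. With random mating and no genotype-dependent survival, each has about a 0.9 chance of being heterozygous.

The sequencer, though, counts amplified molecules, so a heterozygote can look homozygous if one allele is missed. At 18 reads with balanced amplification, the chance that either allele gets fewer than three reads is only about 0.1%. A poorly amplifying allele would be missed more often and could lower heterozygosity overall. To create a sex gap, however, dropout would have to favour one sex, and both share the same allele pool, tissue and preservation, with runs assigned randomly.

Conversely, a 454 homopolymer error, chimera or stray read could pose as a second allele. Filtering and blanks should remove or reveal most of these, only about a tenth of the animals are homozygotes that could be miscalled this way, and I again see no link to sex.

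That leaves what I'd see with no real difference at all. Each sex should have about 45 heterozygotes out of 50, with a standard deviation of about two animals. The standard error of the difference in proportions is the square root of 2 × 0.9 × 0.1/50, which is 0.06.

So I expect observed heterozygosity near 0.9 in both sexes, usually between about 0.82 and 0.98, with neither systematically higher. A gap of 4 to 6 percentage points would be typical, and anything up to about 12 points, or six animals, would be unremarkable. Because DRB and DQB are closely linked, a chance gap may well appear in the same direction at both, and I wouldn't count that as independent confirmation.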